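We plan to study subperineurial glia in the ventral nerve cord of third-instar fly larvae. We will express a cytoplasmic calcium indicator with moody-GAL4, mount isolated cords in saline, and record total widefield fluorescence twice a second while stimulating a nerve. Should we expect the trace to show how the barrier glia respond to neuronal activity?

**Best answer:** Your measurement pools everything that one driver labels. A tool's accepted identity reflects the places and ages in which it was examined, and elsewhere other cells may switch it on. Smooth muscle actin, for instance, identifies activated fibroblasts in injured mammalian hearts, but in surgically injured zebrafish hearts it can mark cells lacking a fibroblast reporter.

In the brain 24 hours after hatching, moody-GAL4 labels most subperineurial glia and also nearly half of the neuropil glia, the group comprising astrocytes and ensheathing cells. If that holds in your preparation, their responses could pass for barrier activity. For an older nerve cord this is only a suspicion, so the trace can't yet be predicted.

Cross the driver to UAS-histone-RFP and stain third-instar cords for Repo, keeping your usual food and temperature. Classify every glial nucleus by location and shape without consulting RFP, then count labelling by subtype. If essentially all labelled cells are subperineurial, proceed. Otherwise, exclude the others with GAL80, or name every contributing population when reporting the trace.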